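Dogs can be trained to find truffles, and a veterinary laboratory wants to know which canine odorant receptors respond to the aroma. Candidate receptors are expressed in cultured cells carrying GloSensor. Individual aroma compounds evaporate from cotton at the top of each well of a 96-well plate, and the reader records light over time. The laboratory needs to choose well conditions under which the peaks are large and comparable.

Begin with transport. A volume V spread over an area A has depth h = V/A. With A near 0.32 cm², 50 µL is about 1.6 mm deep and 20 µL about 0.6 mm. Diffusion time scales with h², so odorant should cross the shallower layer about six times faster.

However, the instrument measures light, which we can describe schematically as

L(V,t) = B(V,t) + G(V,t) × R(V,t).

Here B is the unstimulated signal, R is receptor activation, and G is the capacity of cells and reporter to turn activation into light. Predicting a larger peak from transport assumes that G is independent of volume. Yet removing medium removes substrate and may cause drying or osmotic stress. Their contributions are unresolved, but the net effect opposes the prediction: expect roughly a third as much response at 20 µL as at 50 µL. The procedure follows from this.

1. Since volume affects the output, begin at 50 µL and match it across all receptors.
2. Standardize G by loading for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent. Equilibrate for 20 minutes in the reader with 7 mm cotton balls in place.
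3. Standardize delivery with 150 µL of 100 µM aqueous odorant on the cotton, reading every five seconds for an hour. Nonvolatile forskolin on control cotton should produce nothing unless liquid gets through.
4. Remove B using unstimulated wells of equal volume: Δ(V,t) = L(V,t) − B(V,t). Dividing by B would reward dim wells.
5. Vary V in 10 µL increments and calculate P(V) = 100 × max Δ(V,t) / max Δ(50,t). Choose the volume with the highest P across at least three independent experiments.
6. Probe G by adding forskolin directly at a constant final concentration. This bypasses vapor delivery, so a decline at low V implicates cells or reporter.

The starting value rests on little evidence and is not a proven optimum for canine receptors. Extend step 5 above 50 µL wherever the cotton stays clear.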